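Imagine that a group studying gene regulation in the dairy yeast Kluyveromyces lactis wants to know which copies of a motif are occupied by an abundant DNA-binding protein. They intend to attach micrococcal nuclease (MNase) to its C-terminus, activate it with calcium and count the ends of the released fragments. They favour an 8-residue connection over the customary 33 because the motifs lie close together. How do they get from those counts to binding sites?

First establish that the fusion cuts, by comparing short-linker, long-linker and free MNase strains on a gel. The need for this follows from how the counts are produced.

1. Roughly, ends at a site = occupancy × cutting by the bound fusion + background. If the cutting term is zero, occupancy vanishes from the data, however deeply one sequences.

2. That term cannot be assumed to survive shortening. Hands-on experience in Saccharomyces cerevisiae is that an 8-residue linker can leave a normally active fusion with no detectable cleavage. Nobody has established whether this extends to K. lactis, which is a reason to measure it.

3. Measurement requires a reference and a background. Make the standard fusion, with MNase residues 83–231 on the 33-residue linker including triple FLAG, and a strain expressing free nuclear MNase at least as highly as the factor. Sequence-verify these and the short fusion.

4. Cutting requires calcium entry. Begin with 0.1% digitonin for 5 minutes at 30°C, followed by 2 mM calcium chloride. Halt samples with an equal volume of 400 mM NaCl, 20 mM EDTA, 4 mM EGTA and 1% SDS.

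5. Cuts turn intact DNA into a smear, so load samples from before and 2.5 minutes after calcium. When both fusions smear more than free MNase, take either forward. When just one does, take that one. When neither does, examine expression, permeabilisation and longer digestion, then try tagging the other end.

6. Background accumulates with time, so sample a short time course of fusion and control, starting around 30–40 seconds. Select and sequence small fragments.

7. Counts scale with library size, so calculate N = ends at each base × genome size / mapped fragments. The binding signal is then N(fusion) − N(free MNase).

8. Averaging this over 100 bp windows centred on oriented motifs gives the cutting pattern. Only a comparison of both fusions' sequenced profiles can show tighter cuts.

The group should therefore build with 33 residues, and switch to 8 only once that fusion has passed the gel.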